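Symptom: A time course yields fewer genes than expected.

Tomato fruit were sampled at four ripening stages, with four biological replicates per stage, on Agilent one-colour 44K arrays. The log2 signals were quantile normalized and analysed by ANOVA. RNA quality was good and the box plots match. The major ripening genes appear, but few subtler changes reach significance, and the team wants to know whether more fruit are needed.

The usual response is to trust the matching box plots and add replicates, but identical distributions can conceal intensity-dependent bias in individual arrays. That bias inflates replicate variance and, where it differs by stage, creates false hits.

Diagnosis: Compute a reference r for each probe by averaging across arrays without the highest and lowest quarters. For every array x, graph M = x − r against A = (x + r)/2. Sloping or bowed clouds indicate trouble.

Remedy: Rank the N noncontrol probes on each array and delete the (N − 5000)/4 with the largest rank variance over all sixteen arrays. Re-rank and delete three more times. Fit each array's lowess curve, at span 0.25, through the remaining 5,000 alone, so that real ripening changes do not steer it. Subtract its interpolated value from every probe, then repeat the ANOVA.

Check: The clouds should straighten and replicates should agree better. Confirm both, because the evidence for this remedy comes from Affymetrix chips. It also depends on plenty of genes staying constant at all intensities.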